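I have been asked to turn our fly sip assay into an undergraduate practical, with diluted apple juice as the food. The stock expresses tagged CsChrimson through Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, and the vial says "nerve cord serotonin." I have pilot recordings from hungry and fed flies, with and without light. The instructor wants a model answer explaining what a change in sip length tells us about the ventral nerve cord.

I should stain this stock's brains first, and have the answer name every cell group that carries the channel. Despite the vial's label, this combination can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons labeled. The SEL cells sit where known sugar-responsive neurons sit, and apple juice is sugary, so the class could be watching a brain effect.

I will co-stain for the tag and serotonin, then count cells in both clusters across several flies. Until then, I assume they are included.

If hungry flies sip longer than their unlit siblings and illuminated genetic controls, the answer will read: "Activating Trh/tsh neurons, comprising nerve cord cells and a few SEL and PLP cells, lengthened sips in starved flies."

For extra credit, students can propose activating SEL selectively, or removing the brain expression and retesting. The cord earns credit only if the effect survives verified removal. I will add that the sugar-cell match rests on position alone, and that juice may not behave like plain sucrose.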